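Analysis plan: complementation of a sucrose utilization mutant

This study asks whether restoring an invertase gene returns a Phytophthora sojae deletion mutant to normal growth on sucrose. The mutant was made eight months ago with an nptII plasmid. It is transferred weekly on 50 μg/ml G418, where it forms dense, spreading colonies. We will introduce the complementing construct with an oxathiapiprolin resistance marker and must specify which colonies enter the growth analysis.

Selection will use oxathiapiprolin as proposed. A second marker can be unnecessary when drug-free subculture has abolished both nptII transcript and resistance, since fresh nptII then permits G418 selection even though the old DNA remains. This mutant grows well on G418 every week, so its copy is active and untransformed cells would survive that drug.

Provided the no-plasmid control gives no colonies on oxathiapiprolin, we will purify candidates through single zoospores and genotype them. Correct lines expressing the invertase gene comparably to wild type will enter the growth analysis.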